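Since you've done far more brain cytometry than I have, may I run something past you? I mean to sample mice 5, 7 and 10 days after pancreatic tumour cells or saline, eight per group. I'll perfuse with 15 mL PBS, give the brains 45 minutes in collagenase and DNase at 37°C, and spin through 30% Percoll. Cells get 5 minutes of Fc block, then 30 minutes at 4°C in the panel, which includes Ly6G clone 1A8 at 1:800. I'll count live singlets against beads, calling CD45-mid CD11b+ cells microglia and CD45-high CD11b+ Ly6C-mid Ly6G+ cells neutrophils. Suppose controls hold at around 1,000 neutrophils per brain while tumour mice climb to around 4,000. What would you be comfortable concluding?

The clone catches my eye first. Unlike Gr-1, 1A8 doesn't also recognise Ly6C, so monocytes shouldn't inflate your count. Could activated microglia drift into the CD45-high gate? They could, but they lack Ly6G, so they still wouldn't score as neutrophils. Bead counting means the rise isn't just another population shrinking, and both groups share the digestion and Percoll losses.

With consistent values across eight mice per group, I'd be comfortable concluding that tumour-bearing mice accumulate about fourfold more neutrophils in the perfused brain. I'd call them brain-associated, since a digest pools parenchymal, meningeal and vessel-adherent cells. Sections stained for Ly6G and a vascular marker would then tell you where they sit.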